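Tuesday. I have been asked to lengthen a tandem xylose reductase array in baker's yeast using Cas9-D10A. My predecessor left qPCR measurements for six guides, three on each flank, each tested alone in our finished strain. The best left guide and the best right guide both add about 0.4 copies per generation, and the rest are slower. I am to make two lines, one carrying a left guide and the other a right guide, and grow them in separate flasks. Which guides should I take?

A hasty choice here would swap one of the best guides for a slower one and lose copies for nothing. I would want unequal strengths if both flanks of one array were being nicked in the same cell. In that arrangement, two strong nicks can give less than their sum or fail, possibly because both ends break together, and a moderate or weak partner often does better.

My guides never share a cell, though. Each line gets one nick site, so there is no partner to interfere. The solo rates are exactly the numbers I need, and they were measured at the real positions.

I will therefore use the best left guide for one line and the best right guide for the other. I will induce three cultures of each for about three days, alongside a no-guide control. Generations are the sum of log2(final density / initial density) over passages, and the rate is copies gained divided by generations. Then I will confirm tandem structure with long reads and choose clones by growth on xylose.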